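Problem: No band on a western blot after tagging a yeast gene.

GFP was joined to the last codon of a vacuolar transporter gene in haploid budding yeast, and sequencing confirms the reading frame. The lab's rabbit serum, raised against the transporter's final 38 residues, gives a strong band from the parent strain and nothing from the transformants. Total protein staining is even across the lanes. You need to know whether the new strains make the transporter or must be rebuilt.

Cause: Blank lanes arise either when a protein is absent or when tagging has removed what the antibody binds. A serum against a short tail, although polyclonal, may depend on very few epitopes. If binding needs the free terminal carboxyl group, joining GFP there abolishes it, even with every native residue retained. Boiling in SDS cannot bring that group back. How often this happens is unknown, so test your serum before rebuilding anything.

Remedy:

1. Run parent and transformant lysates on replicate blots.
2. Probe one with the tail serum and another with an antibody against a distant region. Anti-GFP also works, but cannot reveal untagged transporter.
3. Look for a band about 27 kDa above the native one.

If only the second antibody finds that band, the strains express the fusion and the serum cannot see it. Keep the serum solely for detecting leftover native protein. If neither finds it, expression remains unconfirmed. A blank lane is informative only with an antibody shown to detect the fusion.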